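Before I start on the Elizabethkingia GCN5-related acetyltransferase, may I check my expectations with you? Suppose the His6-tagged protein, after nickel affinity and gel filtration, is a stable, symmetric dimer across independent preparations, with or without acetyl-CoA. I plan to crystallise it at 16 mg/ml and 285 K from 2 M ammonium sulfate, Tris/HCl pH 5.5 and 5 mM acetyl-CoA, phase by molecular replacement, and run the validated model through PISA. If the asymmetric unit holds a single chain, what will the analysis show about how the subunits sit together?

I start from the fact that the asymmetric unit is only the smallest part of the crystal from which symmetry generates the rest, so it need not contain a whole biological assembly. A symmetric dimer has a twofold axis, and if that coincides with a crystallographic twofold, only one chain is unique. PISA applies the space-group operations and examines the neighbours, so it can find the partner from a one-chain model, provided the cell and space group are correct.

Could the crystallisation conditions pull the dimer apart? The pH is nominally low, and Tris barely buffers at 5.5, while high salt can weaken ionic contacts. But these effects would have to dissociate a reproducibly stable dimer at roughly millimolar protein, assuming a typical subunit of about 20 kDa. That concentration favours association, and ammonium sulfate generally strengthens hydrophobic interfaces. Acetyl-CoA makes no difference to the dimer in solution either, so I think crystallising a monomer is unlikely.

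I also wonder whether PISA could prefer a packing contact, perhaps one involving the tag or bound sulfate. Its energies are approximate, but such contacts usually bury only a few hundred square ångströms per chain, whereas a stable dimer of this family would typically bury roughly 1,000 or more. The real interface should stand out.

So I expect PISA to report a stable homodimer, made of your single chain and a symmetry mate related by a crystallographic twofold rotation. The two subunits will be identical by symmetry, with equivalent acetyl-CoA sites, and will meet through what is probably the largest interface in the crystal, with hydrophobic burial and paired hydrogen bonds. The particular strands and helices involved must come from the structure. Apply the operator PISA lists to build the dimer, which should agree with your gel filtration.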